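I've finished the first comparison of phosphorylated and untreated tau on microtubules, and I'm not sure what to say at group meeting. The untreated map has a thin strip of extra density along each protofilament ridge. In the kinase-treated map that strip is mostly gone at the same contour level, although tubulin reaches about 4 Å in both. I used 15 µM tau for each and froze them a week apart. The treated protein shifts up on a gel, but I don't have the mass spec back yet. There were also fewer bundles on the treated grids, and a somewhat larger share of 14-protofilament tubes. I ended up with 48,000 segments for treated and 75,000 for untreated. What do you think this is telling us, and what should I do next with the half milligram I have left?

My best bet is that phosphorylation has reduced tau binding, as expected for sites in and around the repeats. However, tau could also be bound but less ordered, or the maps may not yet be comparable. Fewer bundles fits weaker binding, while the protofilament shift could simply reflect different polymerizations.

At group meeting, I'd say: "Kinase-treated tau shows less ordered density in one preliminary comparison. I'm testing whether less is bound, and site mapping is pending."

Then I'd work in this order:

1. Match the reconstructions, which costs no protein. Use equal numbers of segments with the same protofilament number, process them identically, filter to about 6 Å and scale on tubulin before calculating a difference map. Check seam assignment too, since register errors blur tau. If the untreated strip survives, particle number isn't the explanation.

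2. Check the input. Spin both tau stocks and compare soluble concentrations on a gel, since losses during treatment would mimic weaker binding. Exchange both into the same buffer, because carried-over salt and ATP can also weaken it.

3. Run co-sedimentation, which is the deciding experiment. Use 25 µl reactions with 2 µM polymerized tubulin and 0.5, 1, 2, 5 and 15 µM tau in your grid buffer, plus a control without microtubules. Duplicates cost roughly 60 to 90 µg per form of full-length tau. Ideally, include tau mock-treated without kinase. Less tau in the pellet at 15 µM supports lower occupancy, whereas equal binding points to disorder or loss during grid preparation.

4. Repeat the grids on one day with one microtubule batch. About 50 µg of each form is ample. If binding is weaker, add a treated grid at 40 to 50 µM to see whether the strip returns.

Keep the remainder frozen until the mass spec arrives. Modification at Ser262, Ser214 or Thr231 would fit weaker binding and suggest which mutants to make, whereas the gel shift alone tells you neither sites nor stoichiometry.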